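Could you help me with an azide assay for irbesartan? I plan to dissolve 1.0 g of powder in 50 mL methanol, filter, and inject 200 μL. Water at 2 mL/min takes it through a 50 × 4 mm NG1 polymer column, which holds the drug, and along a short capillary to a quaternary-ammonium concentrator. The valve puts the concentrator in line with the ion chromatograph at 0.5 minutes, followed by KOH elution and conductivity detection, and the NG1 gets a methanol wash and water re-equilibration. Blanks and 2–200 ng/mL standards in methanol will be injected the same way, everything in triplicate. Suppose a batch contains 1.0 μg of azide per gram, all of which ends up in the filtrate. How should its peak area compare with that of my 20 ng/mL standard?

One gram of this batch supplies 1.0 μg of azide in 50 mL, or 20 ng/mL. A 200 μL injection therefore contains 4 ng, the same as the standard. The areas should match unless the drug changes the fraction reaching the detector.

The first concern is whether 30 seconds is enough to carry the azide to the concentrator. In that time, 1.0 mL of water passes. The empty NG1 column holds 0.63 mL, of which roughly 0.4 mL is liquid once packed. Adding the 0.2 mL injection and a short capillary puts the back of an unretained band at roughly 0.6 to 0.7 mL. The band would need to lag by another 0.3 mL or so before much was cut off. Ordinary dispersion should leave only a small tail behind, and the standards would lose the same fraction.

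A loss confined to the sample would matter more. Irbesartan has an acidic tetrazole and can convert some azide to neutral hydrazoic acid, which the polymer could retain more than the anion. However, this very small, polar molecule starts out in a methanol plug about half the column's liquid volume, which suppresses retention. Any that lags into the water re-equilibrates rapidly with the anion, and the concentrator pulls that equilibrium towards bound azide. A modest loss is possible, but a large one is unlikely. Methanol itself should have little effect on the comparison, since both injections contain it.

The batch should give about the same blank-corrected peak area as the 20 ng/mL standard, a ratio near 1.0, corresponding to 1.0 μg/g. Spiking the filtrate with a further 20 ng/mL, which should double the area, would confirm recovery in the presence of the drug.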